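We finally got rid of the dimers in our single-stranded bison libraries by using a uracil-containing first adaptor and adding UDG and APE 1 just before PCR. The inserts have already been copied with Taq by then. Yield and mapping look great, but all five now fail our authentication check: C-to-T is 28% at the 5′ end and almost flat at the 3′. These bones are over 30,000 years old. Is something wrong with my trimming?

Your trimming is probably fine. The likeliest cause is the new UDG and APE 1 step, which acts on the uracils in your ancient strands as well as those in the adaptor. It can erase 3′ C-to-T while 5′ damage, yield and mapping look normal.

Copying with Taq first doesn't guarantee protection. If your second adaptor joins only the original strand, as with topoisomerase ligation, the copy is still incomplete when its template is cut. Why the 5′ signal survives is unclear, and protocols that give the copy both adaptors before digestion may be unaffected. The new adaptor could also ligate poorly to uracil ends.

I'd separate the possibilities this way:

- Run an older single-stranded library through the same pipeline. If C-to-T appears at both ends, general processing is fine. Also inspect a few raw reads for leftover bases from the new adaptor, and plot only merged reads aligned without soft clipping.

- Check that you're scoring C-to-T at the 3′ end. A check written for double-stranded libraries looks for G-to-A, which should be flat in yours.

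- Split one preparation just before the enzyme step, and amplify it with and without treatment, using a uracil-tolerant polymerase. If 3′ damage returns without the enzymes, they're responsible. Include a library made with the old adaptor, since recovery only there points to the adaptor itself. Around 10,000 mapped reads each is enough.

If the chemistry is responsible, I'd keep all five libraries. Short fragments with 28% C-to-T at the 5′ end, decaying inwards, are strong evidence of ancient DNA. Authenticate on that end, report the control, and adjust any damage filtering or contamination model that assumes symmetry. Keep using transversions or damage-aware genotyping, because these aren't damage-free libraries.

For new libraries, order the adaptor HPLC-purified with a dSpacer (a stable abasic analogue) replacing the uracil, and omit both enzymes. In topoisomerase preparations, this preserves damage at both ends and still suppresses dimers, though less well at very low input. Check it in your protocol with a blank and an input dilution series.

Compare unique molecules at equal depth in the split test too. If treatment costs much complexity and dSpacer doesn't work for you, go back to the old adaptor at a lower concentration, with gel purification, for your most precious samples.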